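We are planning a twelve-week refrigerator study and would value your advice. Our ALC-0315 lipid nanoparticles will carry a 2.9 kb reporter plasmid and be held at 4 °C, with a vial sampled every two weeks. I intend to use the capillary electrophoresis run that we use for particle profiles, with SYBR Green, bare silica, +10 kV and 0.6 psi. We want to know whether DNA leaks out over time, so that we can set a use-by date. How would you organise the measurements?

Anything that leaks from your particles will be plasmid, and under your profiling conditions free plasmid runs with the main particle peak. You could go twelve weeks without seeing a new peak while the particles lose their cargo.

Measure leakage at −10 kV with 0.6 psi, after suppressing electroosmotic flow with a dynamic neutral coating. Free DNA then arrives first, clear of the particles. Keep normal polarity for subpopulation profiles, because reversal sacrifices that detail. The overlap and the fix have been seen for only one plasmid, and without quantification, so complete steps 1 to 3 before storage begins.

1. Set up a 50 µm capillary, 40 cm in length with detection at 30 cm. Use 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green, and stain samples with 10% v/v of 1:100 dye.
2. Find where plasmid alone runs. Confirm that the matching early peak grows both when you spike the particles with plasmid and when you disrupt them in 10–50% v/v propanol for 10 minutes at room temperature. DNA–lipid complexes might also run there, so this doesn't prove that everything in the peak is bare DNA.
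3. Check the accuracy, which is still an open question. In each mode, inject plasmid, intact particles and particles with two known spikes, one near the smallest leak that would matter. Accept a mode only if a separate peak increases by the amounts expected.
4. At day zero and every later visit, measure an intact and a fully disrupted aliquot, each against fresh matrix-matched standards. Start with percent free = 100 × free concentration/total concentration. Don't track the early peak's share of the area, because DNA fluoresces more once particles are opened.

If a mode passes, base the leakage limit on shelf life on that calibrated trend. If neither does, adjust the voltage-to-pressure ratio and retest, or follow leakage with an independent assay.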